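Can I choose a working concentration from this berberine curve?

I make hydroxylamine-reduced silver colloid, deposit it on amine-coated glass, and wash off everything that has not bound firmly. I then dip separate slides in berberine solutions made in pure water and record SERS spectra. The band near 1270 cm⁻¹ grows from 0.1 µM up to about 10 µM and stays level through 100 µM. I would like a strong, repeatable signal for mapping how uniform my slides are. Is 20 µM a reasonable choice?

Best answer: Yes, use 20 µM. It is natural to read your plateau as the surface filling up.

People do get caught out with this compound and this silver when the particles are free in suspension and berberine alone clumps them. The dose then changes the aggregates themselves, giving a narrow maximum around 1 µM and much poorer spectra at tens of micromolar. Your particles were anchored to glass and washed before they met any berberine. Their spacing was set during deposition, so the dose is not building the clusters, and you have no reason to hunt for a hidden maximum at lower concentration.

Working on the plateau actually helps with mapping, since small errors in concentration will barely affect the intensity. Dip each slide for the same time, rinse consistently, and scan a regular grid with fixed focus and laser settings. Integrate the same baseline-corrected band at every point, then report its mean and relative standard deviation. Include a slide dipped only in water to check for background bands.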